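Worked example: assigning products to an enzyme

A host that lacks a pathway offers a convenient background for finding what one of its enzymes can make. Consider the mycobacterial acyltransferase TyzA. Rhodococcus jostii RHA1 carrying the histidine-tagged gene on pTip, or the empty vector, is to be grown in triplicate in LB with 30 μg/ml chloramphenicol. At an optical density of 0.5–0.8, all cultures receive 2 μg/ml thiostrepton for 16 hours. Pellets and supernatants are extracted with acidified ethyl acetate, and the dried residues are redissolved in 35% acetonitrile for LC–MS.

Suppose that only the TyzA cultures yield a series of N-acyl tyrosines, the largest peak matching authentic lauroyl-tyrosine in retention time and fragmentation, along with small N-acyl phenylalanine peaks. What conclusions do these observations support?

I first ask whether anything besides TyzA could explain the difference. Both sets of cultures receive the same medium, antibiotics and extraction, so those alone cannot account for the products. Overexpression might conceivably awaken a host enzyme, but a whole family of acyl amino acids appearing with an acyltransferase is much more simply explained by that enzyme's activity. Matching retention time and fragmentation gives good support for lauroyl-tyrosine.

Next I consider whether supply shapes the pattern. LB contains very roughly millimolar tyrosine and phenylalanine, counting peptides, while micromolar product would be easy to detect. Neither amino acid should run out through this reaction, and a tyrosine excess large enough to explain the much smaller phenylalanine peaks seems unlikely. Acyl donors are different, because their small pools turn over many times in 16 hours, and the host sets their proportions and may degrade some products. A severalfold difference in supply could easily reorder the peaks.

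Recovery could also affect the ranking. Acidified ethyl acetate should extract these compounds well, and analysing pellets as well as supernatants covers both locations. However, the longest chains may redissolve less completely in 35% acetonitrile, and ionization varies with structure. These effects could alter relative heights severalfold, but they cannot create products only in the TyzA cultures.

I conclude that TyzA acts as an amino acid N-acyltransferase in this host, making lauroyl-tyrosine and related N-acyl tyrosines without the rest of its native pathway. It accepts several acyl chains and appears to favour tyrosine over phenylalanine. Lauroyl-tyrosine is the most prominent detected product under these conditions. Establishing an intrinsic preference for the twelve-carbon chain would take kinetics with purified enzyme, and identifying the native product would take analysis of the mycobacterium.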